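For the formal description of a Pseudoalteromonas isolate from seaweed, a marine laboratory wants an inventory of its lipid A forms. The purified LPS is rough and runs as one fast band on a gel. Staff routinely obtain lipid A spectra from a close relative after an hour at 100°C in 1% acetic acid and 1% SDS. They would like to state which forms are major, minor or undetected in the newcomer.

A molecule reaches the spectrum only after its bond to the core breaks. With approximately first-order cleavage, the fraction freed by time t is 1 − exp(−kt), so 90% release takes about 2.3/k. The rate k depends on both the LPS and the conditions, and cannot safely be borrowed from a relative. If it is small, slowly released forms may be missing from an otherwise convincing inventory.

Too little is known to predict k, so observe what remains uncleaved. Give a test portion the routine treatment alongside the relative. Rough LPS lacks a ladder, so follow its intact band by silver staining, aiming for less than that in an untreated lane loaded at one tenth.

If more remains, increase k and t. Try 2% acid with 2% SDS, then 4% of each, examining hourly aliquots over four hours. Damage also accumulates, so choose the mildest sufficient treatment.

An escalated inventory needs confirmation from freshly purified LPS heated in 1 M acetic acid at 100°C for 1.5 to 4 hours. Treating the relative both gently and harshly helps expose phosphate or acyl losses that could pass for minor forms.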